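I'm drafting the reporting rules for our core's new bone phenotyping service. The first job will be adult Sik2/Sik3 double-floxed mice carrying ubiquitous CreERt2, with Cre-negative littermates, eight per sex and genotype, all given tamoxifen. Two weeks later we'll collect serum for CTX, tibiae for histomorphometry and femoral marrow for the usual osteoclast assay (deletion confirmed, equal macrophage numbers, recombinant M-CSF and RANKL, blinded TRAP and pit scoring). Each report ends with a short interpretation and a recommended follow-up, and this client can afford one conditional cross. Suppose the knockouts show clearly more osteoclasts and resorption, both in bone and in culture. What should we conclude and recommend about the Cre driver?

We have deleted both kinases throughout the mouse, so CTX and histomorphometry establish increased resorption without locating its cause. Tamoxifen affects bone, but both groups receive it. CreERt2 toxicity is unmatched, though it would more plausibly reduce marrow cell growth than produce extra osteoclasts. Equal plating and blinded scoring deal with starting cell number and observer bias.

The culture seems to point toward a myeloid driver, since we supply the cytokines and remove most stromal cells. Could something carry over from the animal? Soluble factors will be diluted to insignificance by washing and medium changes. Cell history is harder to remove. Marrow monocytes turn over within days, so after two weeks essentially all those we harvest have developed in a mutant environment. A few days of expansion in M-CSF need not erase priming, and equal macrophage numbers need not contain equal numbers of osteoclast-ready precursors.

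We also have a specific reason to suspect that environment. PTH signals in osteoblasts and osteocytes partly by inhibiting SIKs, which raises RANKL within hours. Deletion should therefore resemble up to two weeks of continuous PTH stimulation, ample to raise osteoclast numbers and CTX by itself. SIKs may also restrain differentiation within precursors, so the culture result could well be intrinsic. However, both explanations fit these findings, and they call for different crosses.

Separating them takes a few weeks of culture, against many months of breeding. We can take marrow from mice of the existing line that have never received tamoxifen, treat Cre-positive and Cre-negative cells with 4-hydroxytamoxifen, confirm deletion and repeat the assay.

We should report increased resorption with a possible osteoclast-intrinsic contribution, and recommend that deletion in culture before any breeding, because choosing now risks spending the only cross on the wrong lineage. If the enhancement persists, we recommend LysM-Cre to test its importance in bone. If it disappears, we recommend an osteoblast and osteocyte driver such as Dmp1-Cre.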